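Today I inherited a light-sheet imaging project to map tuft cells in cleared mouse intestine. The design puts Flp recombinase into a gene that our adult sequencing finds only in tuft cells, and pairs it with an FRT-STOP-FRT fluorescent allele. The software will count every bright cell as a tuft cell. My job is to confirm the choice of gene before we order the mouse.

A cell becomes bright when Flp removes the STOP cassette in it or in any ancestor, just as with Cre. That is how Tnfrsf17, specific to antibody-secreting cells in adults but briefly transcribed in 4- to 8-cell embryos, can yield a Cre mouse labeled throughout. Imaging a direct reporter in adults would never expose this. So I will look up our gene separately in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. If it appears, I will plan for widespread or mosaic labeling and consider an inducible driver. The first litter gets checked regardless.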